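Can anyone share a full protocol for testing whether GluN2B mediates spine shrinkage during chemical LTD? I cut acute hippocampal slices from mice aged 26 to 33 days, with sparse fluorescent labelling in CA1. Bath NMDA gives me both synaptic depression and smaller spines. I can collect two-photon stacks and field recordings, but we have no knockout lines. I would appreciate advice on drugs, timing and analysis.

Your result will depend mostly on where the antagonist binds. Shrinkage requires agonist binding and the GluN2B cytoplasmic tail, but not ion flow. The customary inhibitor, Ro 25-6981, acts at the amino-terminal domain and can halve the synaptic NMDA receptor response without protecting spines, making GluN2B look irrelevant. Ifenprodil may do likewise. Choose conantokin-G, which competes with agonist at the GluN2B glutamate site.

1. Incubate slices for 40 minutes in 2 µM conantokin-G or vehicle, and continue that treatment for the entire recording.
2. Select about 15 spines across several dendritic segments. Acquire stacks every 4 minutes for a 30-minute baseline.
3. Perfuse 20 µM NMDA for 3 minutes, or use your established dose, then keep imaging for an hour.
4. Calculate relative volume as F/F₀. F is integrated spine fluorescence after subtracting background and correcting overall brightness fluctuations, and F₀ is its baseline average.
5. Discard experiments whose fitted baseline drifts more than 7%, since control spines lose only about a seventh of their volume.
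6. Compare groups at 50–60 minutes, using one value per mouse. Begin with eight or nine mice per group and adjust for your pilot variance. Expect the peptide to prevent roughly three-quarters of the loss.
7. If shrinkage persists, test the peptide on NMDA receptor field potentials isolated with 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. About two-thirds inhibition shows that it is active, though this alone does not prove that it blocks structural signaling.
8. If possible, check that D-APV prevents shrinkage and MK-801 does not. Protection by MK-801 would suggest that your preparation needs ion flow, making allosteric inhibitors potentially useful.

Don't use LTD as a stand-in for imaging, because inhibiting GluN2A reduces depression while spines still shrink. Also, conantokin-G inhibits mixed GluN2A/GluN2B receptors and its selectivity is only partly known. GluN2B deletion or tail replacement, perhaps through a collaborator, would strengthen your conclusion.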